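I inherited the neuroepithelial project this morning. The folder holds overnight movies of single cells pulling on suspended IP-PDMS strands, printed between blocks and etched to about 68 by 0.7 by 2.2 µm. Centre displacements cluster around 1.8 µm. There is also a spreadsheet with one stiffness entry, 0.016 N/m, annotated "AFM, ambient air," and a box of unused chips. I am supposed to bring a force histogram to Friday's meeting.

Straight multiplication gives me 29 nN, which is suspiciously high for these cells. The word that matters is "air." Wetting alone can soften such strands about sixfold, with little more from incubation. That suggests roughly 5 nN, which I must label provisional because our etch may give a different ratio.

Could theory save me a booking? No, wet strands can be three to eight times stiffer than models without prestress say. I won't borrow their large-deflection multiplier either.

So I need a spare chip with edge strands, mounted at 90° in liquid, and a calibrated tipless lever with k_c near 0.003 N/m. I'll record slow curves, divide the rigid-substrate slope by the midspan slope to get S, and use k = k_c/[(S − 1)cos²θ], with θ the lever tilt. I'll confirm it overnight in warm medium and push through our full displacement range, since I am otherwise only assuming linearity.

If the response is straight, the histogram gets wet k times live displacement, for centrally loaded strands that recoil afterwards.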